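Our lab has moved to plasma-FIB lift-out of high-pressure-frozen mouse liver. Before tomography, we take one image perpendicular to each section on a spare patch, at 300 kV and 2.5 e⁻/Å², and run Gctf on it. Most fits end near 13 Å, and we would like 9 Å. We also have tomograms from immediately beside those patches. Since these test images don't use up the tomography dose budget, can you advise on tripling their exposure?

Try thinner sections first. Lift-outs are still lamellae, and tripling exposure within about 1–9 e⁻/Å² should raise Gctf's confidence while leaving its resolution limit roughly unchanged. That limit follows local thickness, probably because defocus varies through the depth and blurs the outer rings.

Estimate each patch's thickness from the adjacent tomogram, plot fitted resolution against it, and polish towards the value that gives 9 Å. This correlation hasn't been established for liver, so confirm at unchanged exposure that the next sections are both thinner and fitted further.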